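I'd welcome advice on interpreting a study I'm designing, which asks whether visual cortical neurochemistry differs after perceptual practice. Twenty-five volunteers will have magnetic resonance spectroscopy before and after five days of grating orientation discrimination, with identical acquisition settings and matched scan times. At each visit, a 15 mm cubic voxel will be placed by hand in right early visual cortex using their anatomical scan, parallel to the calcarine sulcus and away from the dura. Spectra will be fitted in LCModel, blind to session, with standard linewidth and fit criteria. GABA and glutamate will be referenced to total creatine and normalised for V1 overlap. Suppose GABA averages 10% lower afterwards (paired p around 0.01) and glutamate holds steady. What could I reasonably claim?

The first consideration is whether the same tissue is sampled twice. Hand placement changes the mixture slightly, and V1 overlap is not itself a tissue correction. However, cerebrospinal fluid contributes almost no GABA or creatine, so it largely cancels in the ratio. If grey matter contains roughly twice the GABA of white matter, a 10% fall would require a loss of roughly 15 percentage points of grey matter, and more once creatine's parallel fall is included. That shift would have to be systematic across volunteers, which is unlikely with anatomical landmarks. It should also lower glutamate, which holds steady. Segmenting the voxels would readily confirm this.

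The second consideration is what the cortex is experiencing when measured. Neurons respond over minutes to visual input, drowsiness and recent practice, and spectroscopy averages their GABA pool over the acquisition. Matched scan times limit daily variation, and viewing conditions should be kept the same. A scan shortly after the last training session could capture a transient response, while one the following day would suggest persistence. Neither makes the difference unreal, but the delay should be fixed and reported.

The reasonable claim is that GABA relative to creatine in right early visual cortex was about 10% lower after five days of practice, with no detectable change in glutamate. Stable glutamate also argues against a change in the creatine denominator. This is consistent with training-related plasticity, although attributing it specifically to learning would need an untrained comparison group, and total tissue GABA does not directly measure synaptic inhibition.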